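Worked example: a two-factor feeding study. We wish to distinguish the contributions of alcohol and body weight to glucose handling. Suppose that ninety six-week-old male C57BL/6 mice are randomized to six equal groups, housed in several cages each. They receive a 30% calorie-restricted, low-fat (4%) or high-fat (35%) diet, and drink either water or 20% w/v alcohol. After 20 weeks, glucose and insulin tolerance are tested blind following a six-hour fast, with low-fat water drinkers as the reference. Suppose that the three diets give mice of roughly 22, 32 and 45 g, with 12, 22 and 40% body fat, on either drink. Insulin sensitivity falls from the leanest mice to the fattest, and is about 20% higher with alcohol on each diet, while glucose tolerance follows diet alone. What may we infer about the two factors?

Because every diet is paired with both drinks, we can compare diets while holding the drink constant, and compare drinks while holding the diet constant.

Take the diets first. Among water drinkers, insulin sensitivity falls as the mice go from 22 to 45 g and from 12 to 40% fat, and the same ordering holds among alcohol drinkers. Glucose tolerance also tracks diet with either drink. Since diet is how we set body weight, these effects belong to diet and the resulting fatness together.

Now take the drinks. Alcohol supplies about 7 kcal per gram, so we might wonder whether it acts simply by changing how heavy or fat the mice become. For that to explain better insulin sensitivity, the alcohol drinkers would have to end up leaner than the water drinkers on the same diet, perhaps by eating much less food. They do not. Weight and body fat match within each diet, so whatever the mice did to accommodate those calories, a difference in overall adiposity cannot account for the 20% gain. That gain is also similar in lean, intermediate and obese mice, so on a proportional scale there is no sign of an interaction.

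The two tests need not agree. Insulin tolerance measures the response to an injected dose of insulin, whereas glucose tolerance also depends on how much insulin the animal secretes and on glucose uptake that does not require insulin.

We may infer that the two factors make separable contributions in these male mice. Diet and its accompanying adiposity affect both insulin sensitivity and glucose tolerance, while alcohol raises insulin sensitivity by about 20%, independently of body weight and fatness, without changing glucose tolerance.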